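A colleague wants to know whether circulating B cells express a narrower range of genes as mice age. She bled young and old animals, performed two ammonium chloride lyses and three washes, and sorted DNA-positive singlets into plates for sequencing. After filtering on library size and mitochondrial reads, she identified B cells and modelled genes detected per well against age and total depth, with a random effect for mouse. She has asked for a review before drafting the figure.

The model needs a term for red-cell carryover. A DNA gate cannot exclude an anucleate red cell or reticulocyte travelling with a B cell, and even after this cleanup, roughly two-fifths of passing wells may contain globin. Those transcripts consume reads, so equal total depth does not mean equal B-cell coverage. If carryover differs with age, it could mimic a narrowing transcriptome.

She should score every well as the mean of log(CPM + 1), where CPM is normalised counts per million, across Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and record globin's share of all counts. She should then plot histograms, cut the score into tiers at its valleys, and fit:

genes detected ~ age + depth + globin tier + (1 | mouse)

Without valleys, the continuous score replaces the tier. Clear B cells with adequate non-globin depth should stay in.

Before drawing the figure, she should tabulate tiers by mouse, plate and age. How much adjustment helps is not established, so she should also check that any age effect survives in globin-free wells.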